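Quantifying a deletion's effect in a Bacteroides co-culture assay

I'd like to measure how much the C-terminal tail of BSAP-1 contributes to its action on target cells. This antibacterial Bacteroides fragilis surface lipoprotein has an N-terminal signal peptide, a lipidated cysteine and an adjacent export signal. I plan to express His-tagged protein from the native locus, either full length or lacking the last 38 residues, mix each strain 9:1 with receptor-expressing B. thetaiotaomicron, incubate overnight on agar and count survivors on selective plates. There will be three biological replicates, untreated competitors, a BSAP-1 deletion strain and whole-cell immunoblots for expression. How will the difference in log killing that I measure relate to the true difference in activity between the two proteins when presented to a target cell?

Bacteroides surface lipoproteins are directed by information at their N terminus. The signal peptide takes the protein across the inner membrane, the cysteine is lipidated to anchor it, and the adjacent acidic export signal directs it to the outer face of the outer membrane. In a dense co-culture on agar, the displayed protein can then reach neighbouring target cells.

A whole-cell blot cannot tell surface protein from internal protein, so it is natural to ask whether the truncation could be trapped inside and merely appear inactive. For that to happen, the last 38 residues would have to be needed for transport. Your deletion leaves the signal peptide, lipidation site and export signal intact at the opposite end of the protein, and such signals can carry even unrelated proteins to the surface. If the deletion seriously destabilised the protein, the likely result would be degradation, which your immunoblot would reveal. With comparable bands, you can reasonably expect comparable surface display.

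The difference you measure should therefore be a fair reflection of the difference in killing activity between the two proteins as presented to the target. Both are expressed from the same locus, carry the same tag and are tested at the same ratio.

For each replicate, calculate log killing as log10 of the survivors with the deletion strain divided by the survivors with the test strain. The deletion strain is the right baseline because it accounts for ordinary competition on the plate. Subtract the truncated value from the full-length value, and report the mean and spread across your three replicates. For example, 3 logs for full length and 0.5 for the truncation would give a tail contribution of 2.5 logs, or about 300-fold in target survival under these conditions. If the truncation matches the deletion strain, the tail is required for all detectable killing.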